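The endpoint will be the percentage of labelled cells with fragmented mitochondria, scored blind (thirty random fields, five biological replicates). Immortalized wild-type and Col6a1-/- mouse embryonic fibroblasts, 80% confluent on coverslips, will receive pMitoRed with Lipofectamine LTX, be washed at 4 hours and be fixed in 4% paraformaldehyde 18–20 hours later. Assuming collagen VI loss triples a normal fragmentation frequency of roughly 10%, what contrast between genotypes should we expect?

Each biological replicate will yield one percentage per genotype, giving five values to compare. Lipofection and a mitochondrial red protein can stress cells, but both lines receive the same treatment, with 18–20 hours to recover after washing and less than a day of expression. Any added fragmentation should be modest and shared. To create or erase a 20-point gap, labelling would have to damage one line far more than the other or fragment most cells in both, which is unlikely under these routine conditions. We therefore expect fragmented mitochondria in about 10% of labelled wild-type cells and about 30% of labelled Col6a1-/- cells, a roughly threefold contrast.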